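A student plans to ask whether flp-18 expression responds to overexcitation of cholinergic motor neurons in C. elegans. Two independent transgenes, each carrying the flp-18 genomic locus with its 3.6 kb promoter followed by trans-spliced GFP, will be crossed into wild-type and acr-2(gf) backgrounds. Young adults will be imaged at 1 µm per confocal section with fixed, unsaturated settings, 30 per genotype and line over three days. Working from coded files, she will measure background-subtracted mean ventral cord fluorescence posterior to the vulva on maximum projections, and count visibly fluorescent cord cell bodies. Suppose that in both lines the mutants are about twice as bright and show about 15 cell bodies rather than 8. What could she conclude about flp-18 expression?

Let's start with what makes the green signal. Trans-splicing gives us GFP as a separate protein from the same primary transcript as flp-18, so brightness follows expression of the locus, without being packaged and secreted along with the peptides.

Could acr-2(gf) simply make any transgene brighter in these neurons? Two lines agreeing makes an array quirk unlikely, but doesn't exclude a general effect. To explain our result, though, that effect would have to roughly double GFP production or accumulation. The mutation alters an acetylcholine receptor subunit, GFP is already stable, and we are comparing animals at the same stage. Some shortening of the mutants could concentrate the signal, but hardly twofold. Activity-dependent regulation of a neuropeptide gene is much the likelier explanation. An unrelated cholinergic reporter would be useful if we wanted to claim selectivity.

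Next, what does going from 8 cells to 15 mean? We count a cell when it crosses a visibility threshold, so doubling the brightness could reveal cells that were already expressing weakly. That limits our wording, but either way more cells have appreciable expression.

So she can reasonably conclude that flp-18 expression, as reported by both transgenes, is increased in the ventral cord of acr-2(gf) animals, with about twice the fluorescence and more detectably expressing cells. This supports a response to cholinergic overexcitation. It doesn't establish that the extra cells were previously silent or that peptide release doubles, and identifying those cells as cholinergic would take a co-marker.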